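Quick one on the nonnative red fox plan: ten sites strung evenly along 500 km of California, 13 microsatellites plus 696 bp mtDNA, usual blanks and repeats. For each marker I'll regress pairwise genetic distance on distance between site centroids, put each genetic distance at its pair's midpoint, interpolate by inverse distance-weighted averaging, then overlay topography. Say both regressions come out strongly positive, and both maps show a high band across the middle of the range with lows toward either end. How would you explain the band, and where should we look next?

The obvious reading is a barrier across the middle of the range, with foxes mixing freely on either side. Having both markers agree makes it tempting to look for a ridge or other obstacle under the band.

But think about which pairs land where. A midpoint near either end can only come from two nearby sites, while every widely separated pair has its midpoint near the centre. Your sites are about 55 km apart, so the outermost midpoints represent 55 km comparisons. The central point averages comparisons of roughly 55, 165, 280, 390 and 500 km. Your regressions already say that genetic distance rises strongly with separation, so the map will be high in the middle and low at the ends even across a featureless landscape. Both markers share that geometry, so their agreement adds no evidence for a barrier, and some topographic feature is likely to coincide with the band by chance.

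A real central barrier could also contribute to the positive slopes, so the useful question is whether pairs spanning the middle differ more than same-side pairs at the same separation. Map the residuals from each regression, and look at the nine adjacent-site comparisons, which are conveniently matched for distance. A barrier should produce an unusually large step between particular neighbours, with positive residuals for pairs crossing that gap. Simulating simple isolation by distance at your sites and running it through the same mapping would show how much of a band to expect anyway.

If a step survives, sample more densely there and consider both terrain and contact between separate introductions. As it stands, the band is what isolation by distance and midpoint plotting produce together, and it gives you no reason to send anyone to the middle of the range yet.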